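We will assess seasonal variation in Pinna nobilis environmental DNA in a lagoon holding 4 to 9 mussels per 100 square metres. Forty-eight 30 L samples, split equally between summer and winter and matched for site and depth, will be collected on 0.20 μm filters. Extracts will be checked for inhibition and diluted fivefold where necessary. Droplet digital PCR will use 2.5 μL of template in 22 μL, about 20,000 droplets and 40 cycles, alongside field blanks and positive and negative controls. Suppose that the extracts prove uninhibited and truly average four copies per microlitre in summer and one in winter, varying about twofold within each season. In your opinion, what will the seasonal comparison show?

The comparison should show clearly higher Pinna nobilis DNA concentrations in summer, by roughly fourfold.

Uninhibited extracts need no dilution, so each reaction will receive an average of ten copies in summer and 2.5 in winter. About 20,000 droplets hold roughly three quarters of the reaction volume, giving around eight and two positive droplets, respectively.

Counts this low raise the question of whether random sampling of molecules could hide the difference. Poisson error for a single reaction will be roughly 35% in summer and 70% in winter, and perhaps one winter sample in five or six will read zero. The comparison, however, rests on 24 samples per season, totalling roughly 185 positive droplets against 45. Even with twofold variation among samples, each seasonal mean should have a standard error of only about 10 to 20%, far too little to conceal a fourfold difference.

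Analysing the droplet counts with zeros retained and site and depth matching included should give a convincing seasonal effect, with an estimated ratio likely between about three and six.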